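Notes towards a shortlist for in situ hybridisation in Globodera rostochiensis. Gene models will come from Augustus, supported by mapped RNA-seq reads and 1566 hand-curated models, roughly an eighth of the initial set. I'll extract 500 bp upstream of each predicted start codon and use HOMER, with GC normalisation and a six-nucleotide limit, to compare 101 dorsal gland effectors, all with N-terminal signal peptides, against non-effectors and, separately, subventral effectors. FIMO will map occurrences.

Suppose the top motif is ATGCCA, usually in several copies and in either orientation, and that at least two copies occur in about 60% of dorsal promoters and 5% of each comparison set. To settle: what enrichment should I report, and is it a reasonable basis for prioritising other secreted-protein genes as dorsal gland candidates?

The ATG inside ATGCCA makes me wonder about the annotation first. If dorsal effector start codons were predicted too far downstream, their real starts would fall in my supposed promoters. That error needn't cancel against non-effectors, since unusual effector genes may be harder to predict. But a missed start supplies one ATG, on the sense strand, with no particular reason to be followed by CCA, whereas I have several copies in either orientation. The N-terminal signal peptides also suggest that the starts are mostly right, because a truncated model would usually lose its signal peptide. Subventral effectors should suffer similar annotation problems, yet they sit at background. This can't plausibly explain the pattern.

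I also wonder whether the dorsal set contains more closely related genes, since duplicated promoters would count the same sequence repeatedly. That could inflate significance, but to explain the result, one or two families would have to supply most of the roughly 60 positive genes. This seems unlikely in a varied set of 101, and counting by family is easy. As for the baseline, a given hexamer should appear roughly 0.25 times per 500 bp across both strands, putting two copies in about 3% of random sequences. My 5% looks ordinary, and 60% is far beyond what choosing the best hexamer would produce by chance.

I would report about 12-fold enrichment of promoters with at least two copies, 60% versus 5%, against each comparison set. It is a reasonable basis for prioritising, and the subventral comparison argues for an association with the dorsal gland rather than with secretion generally. I'll rank signal-peptide genes lacking transmembrane domains by copy number and expression in parasitic stages. If, for illustration, a tenth of those secreted-protein genes were dorsal, roughly 57% of motif-positive picks would be right, which is a useful yield for in situ hybridisation.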